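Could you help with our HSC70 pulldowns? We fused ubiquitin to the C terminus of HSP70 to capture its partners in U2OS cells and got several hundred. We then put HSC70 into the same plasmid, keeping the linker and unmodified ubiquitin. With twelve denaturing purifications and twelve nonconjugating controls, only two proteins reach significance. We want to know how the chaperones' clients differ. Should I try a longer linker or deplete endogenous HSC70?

First remake both fusions and their controls with K48R ubiquitin. Wild-type ubiquitin can wipe out HSC70's hits while leaving HSP70's intact, so your successful plasmid was no guarantee. Chains on lysine 48 probably send HSC70 and its captured partners to the proteasome, though this has not been shown directly. Neither of your proposed changes removes that lysine. Convert HSP70 too, or differences in ubiquitin could pass for client specificity. Then repeat at the same replication, and look for HOP, HIP and HSP90 among hundreds of partners before comparing lists.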